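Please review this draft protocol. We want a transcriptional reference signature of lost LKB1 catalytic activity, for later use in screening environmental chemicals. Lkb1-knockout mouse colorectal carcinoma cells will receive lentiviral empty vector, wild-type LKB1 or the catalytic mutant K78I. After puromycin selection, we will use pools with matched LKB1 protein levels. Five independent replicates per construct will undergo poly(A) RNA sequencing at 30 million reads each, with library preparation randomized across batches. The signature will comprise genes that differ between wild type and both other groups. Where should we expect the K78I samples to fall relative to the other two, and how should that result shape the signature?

K78I removes the conserved lysine that positions ATP, while the protein should still associate with STRAD and MO25. The starting expectation is therefore that K78I samples will lie near empty vector, with any separation reflecting scaffolding or other noncatalytic effects.

Sampling is unlikely to obscure this. Thirty million reads give about 300 counts for a transcript at ten per million, or roughly 6% counting noise, and five replicates should comfortably resolve twofold changes. Randomization handles library batches, and all groups share transduction and selection.

The less certain quantity is the activity left in the mutant. Substituting this lysine generally cripples a kinase without necessarily abolishing catalysis. Matching the mutant to wild type also does not match either to endogenous levels. As an illustration, 1% residual activity at tenfold overexpression would supply 10% of normal activity. Those figures are guesses, but LKB1 acts through downstream kinases that amplify its signal, and the cells have days to respond. A small remainder could therefore restore an appreciable part of the transcriptional programme, placing K78I between the other groups or even near wild type.

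That would affect the signature directly. Genes rescued by a little activity would fail the comparison between wild type and K78I, be discarded, and appear to be kinase-independent. The surviving list could still be specific while missing many responses to complete catalytic loss. Expression data alone could not distinguish this from scaffolding.

The main risk is thus an incomplete signature, and a small check before sequencing addresses it. The pools should be blotted for AMPK Thr172 phosphorylation, at rest and under energy stress. If K78I matches empty vector while wild type restores the signal, the planned intersection is sound, restricted to genes changing in the same direction in both comparisons. If K78I shows rescue, it should be replaced with a mutant such as D194A that passes the same test.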